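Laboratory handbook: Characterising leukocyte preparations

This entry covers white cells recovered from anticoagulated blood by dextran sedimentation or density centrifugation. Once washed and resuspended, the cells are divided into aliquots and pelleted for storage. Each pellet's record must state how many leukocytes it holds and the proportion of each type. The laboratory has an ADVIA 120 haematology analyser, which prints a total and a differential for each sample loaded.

1. Take the suspension's total from the baso channel, because this channel reads nuclear features and is unaffected by isolation.
2. Disregard the suspension's automated differential, even when unflagged. Gentle isolation still makes neutrophils release myeloperoxidase, so some stain weakly and are counted as monocytes.
3. Determine the proportions from a stained cytospin or by flow cytometry with lineage markers, since neither relies on peroxidase. Choose flow when monocyte precision matters.
4. Multiply each proportion by the leukocytes per pellet, and name the method used so that others can interpret the record.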